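In cultured mouse marrow Lin−cKit+ cells, the medium determines whether APEX1 redox inhibitors impair stem cell expansion. In polyvinyl alcohol (PVA) medium, 5 µM E3330 or 2 µM APX2009 roughly halves the seven-day yield of phenotypic hematopoietic stem cells. In albumin-containing StemSpan SFEM, neither causes a detectable defect, even when the dose is raised. Testing only in SFEM would lead you to call the target dispensable while missing a large drug effect.

SFEM cultures differentiate faster and contain more inflammatory cytokines than PVA cultures, and in PVA both inhibitors lower interferon-response gene expression. One possible explanation is that cytokines in SFEM replace the lost signaling, although IFN-γ rescues PVA cultures only partly, and inconsistently for stem cells. Another is that albumin binds the drugs and leaves too little free. Retesting in PVA helps either way.

Use PVA for these inhibitors. One workable setup is 100,000 Lin−cKit+ cells/ml on fibronectin at 5% oxygen, with about 65% of the medium replaced every two to three days, keeping the inhibitor present. Titrate to an effective dose with minimal toxicity, and confirm with a second inhibitor. Count absolute Lin−Sca-1+cKit+CD150+CD48− cells on days 3 and 7, because their frequency can rise while their number falls.

To compare media, split each donor's cells between vehicle and inhibitor in both. Calculate R = inhibitor count / vehicle count, then test whether log(R in PVA) − log(R in SFEM) differs from zero. A negative value means stronger inhibition in PVA.

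If you need the cause, incubate the drug in each medium without cells, spin it through an albumin-retaining filter, and compare the filtrates by HPLC against medium blanks. If much less is free in SFEM, first try matching free concentrations. If levels are similar, block interferon signaling in SFEM, with and without inhibitor. Compensation is supported if the inhibitor now lowers yield beyond blockade alone.

SFEM is adequate for detecting an expansion defect that is already clear there, as with APEX1 nuclease inhibition, which impairs expansion in both media. It is also the right choice when you only need to know whether a dose harms cells in your own SFEM protocol.

Masking is not established for other targets, other albumin-containing media or human cells, so in those cases check a negative result with a small side-by-side culture in albumin-free medium. For mouse stem cells, when an inhibitor does nothing in SFEM, repeat the test in PVA before calling its target dispensable.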